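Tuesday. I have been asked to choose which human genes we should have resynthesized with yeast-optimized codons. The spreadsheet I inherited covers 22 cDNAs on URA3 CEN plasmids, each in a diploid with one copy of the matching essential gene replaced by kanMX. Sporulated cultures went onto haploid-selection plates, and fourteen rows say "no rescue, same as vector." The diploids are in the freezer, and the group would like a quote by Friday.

Before I pay to fix fourteen genes, do I know they are broken? These plates can overlook something like one working gene in three, possibly because feeble growth gets lost in the background. They can even miss yeast's own gene, and a good native control would not vouch for weak rescue anyway.

So the order has to wait until I have dissected all fourteen, with vector and native controls, on YPD. I'll start at twenty tetrads each and keep going to about fifteen plasmid-bearing wild-type spores, which implies that a similar number of deletion spores got the plasmid. After a week I'll replica-plate, watching for tiny colonies and third survivors. Recurring spores that are G418-resistant, Ura+, and dead on 5-FOA mean that the gene already works, at least partly.

Genes with no such spores become synthesis candidates, provided the native gene rescues and vector does not. Otherwise they stay unresolved. Recoding may still fail if the trouble is localization.

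Labs disagree about this miss rate and the evidence is slim, so I'll log both assays separately and see how many of our calls change.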